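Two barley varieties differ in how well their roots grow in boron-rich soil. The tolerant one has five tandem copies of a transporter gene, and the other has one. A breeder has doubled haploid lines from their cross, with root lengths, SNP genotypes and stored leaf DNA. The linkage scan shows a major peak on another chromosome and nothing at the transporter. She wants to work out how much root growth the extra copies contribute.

Start with how a line gets its genes. It inherits flanking SNPs from one parent, but the repeats between them can be lost or gained without altering any SNP.

Suppose each copy adds b to root length. The two marker classes, averaging m₁ and m₀ copies, then differ by b(m₁ − m₀). Faithful inheritance would give b(5 − 1), so the scan retains the fraction f = (m₁ − m₀)/4. Required sample size varies inversely with the squared effect, hence as 1/f². Halving the contrast demands about four times as many lines.

Using actual counts recovers the lost information. Measure copies in every phenotyped line by quantitative PCR against a single-copy gene. Because the slope may depend on the major-peak allele g, coded 0 or 1, fit:

root length = a + b × copies + c × g + d × copies × g.

Report both slopes, b and b + d, with confidence intervals. Refit among lines with the tolerant parent's flanks to separate dosage from linked variants.

How often arrays change is poorly known. If the counts match the parental ones, the original scan adequately tested the average effect.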